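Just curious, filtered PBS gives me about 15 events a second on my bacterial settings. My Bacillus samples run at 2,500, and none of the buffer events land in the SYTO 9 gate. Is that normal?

Yes, that's normal. At settings sensitive enough for bacteria, even filtered PBS gives a few events from tiny particles and instrument noise. Yours amount to only 0.6% of your sample rate, and since none fall in the SYTO 9 gate, they aren't being counted as cells. There's no need to change anything.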